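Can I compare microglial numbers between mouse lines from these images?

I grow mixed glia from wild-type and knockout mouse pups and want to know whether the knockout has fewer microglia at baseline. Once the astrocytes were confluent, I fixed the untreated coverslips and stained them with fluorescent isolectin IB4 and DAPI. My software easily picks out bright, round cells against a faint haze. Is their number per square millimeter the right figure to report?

Best answer: That figure may leave out most of your ramified microglia. IB4 can light up round, activated cells while branched ones blend into the astrocytes, so a difference in shape between genotypes could look like a difference in number. Stain both lines for Iba1 or CD11b and count every nucleus inside a positive cell body. Keep IB4 for the round subset. The evidence is qualitative and comes from rat cultures, so check your mouse cells by double-staining untreated coverslips, scoring IB4 first, and seeing what fraction of Iba1-positive cells you found.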